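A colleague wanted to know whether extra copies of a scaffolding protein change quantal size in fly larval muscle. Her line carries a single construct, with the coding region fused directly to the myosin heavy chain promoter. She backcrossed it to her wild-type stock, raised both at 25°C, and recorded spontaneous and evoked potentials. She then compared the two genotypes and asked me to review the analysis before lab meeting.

Comparing a muscle transgene only with wild type goes wrong when expression depends on Gal4. The driver alone can reduce quantal size and increase quantal content, most markedly around 30°C, and the transgene then gets credit for both changes. In such experiments, the proper baseline is the heterozygous driver reared alongside.

Her construct, however, is expressed straight from a muscle promoter. These animals contain no Gal4, so there is no driver offset to measure, and the stock she backcrossed to is the right reference. They also grew at 25°C, which leaves no reason to suspect that heat limited compensation.

I told her to keep the comparison. She should calculate quantal content at each junction as mean evoked amplitude divided by mean miniature amplitude, then report all three measures against wild type. Smaller miniatures with unchanged evoked responses would indicate compensation through increased release. As with any single insertion, an independent line would help tie an effect to the protein, but the analysis is ready to present.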